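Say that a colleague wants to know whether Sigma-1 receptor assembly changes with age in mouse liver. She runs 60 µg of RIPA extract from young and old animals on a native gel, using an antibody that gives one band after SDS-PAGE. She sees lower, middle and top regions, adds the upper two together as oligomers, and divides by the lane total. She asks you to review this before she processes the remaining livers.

She should first run receptor-knockout liver beside wild-type liver on the same native gel. An antibody that is clean after SDS-PAGE can still give native background resembling a large complex, as happens in heavily loaded RIPA lysate of a human cell line. Whether liver does this is not established, and real oligomers can be very large, so she needs the control to decide. Any background in her sum would overstate oligomerization.

1. Extract both genotypes identically in RIPA with protease inhibitors. Clear at 20,000 × g for 20 minutes at 4 °C.
2. Load unheated extracts side by side at her usual 60 µg, so that the control represents her actual measurement.
3. Keep her electrophoresis, transfer and antibody conditions the same, and take an exposure in which no region is saturated.
4. Compare each region between genotypes. If the top disappears in the knockout, it depends on the receptor and belongs in the calculation. If it is unchanged, it must come out of both numerator and denominator. Judge the middle and lower regions in the same way.
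5. If a region only weakens, treat it as mixed. Try a smaller load, such as 25 µg, or a different antibody, and repeat the comparison.
6. Divide the accepted oligomer signal by all accepted signal in that lane. If only the middle and lower regions pass, this is middle/(middle + lower).

Should knockout tissue be unobtainable, she can treat intact isolated hepatocytes with vehicle or 2 µM of the antagonist BD-1047 for three hours and look for signal moving from the lower region into the middle. Such a shift would support provisionally quantifying just those two, as protomer and oligomer.

She should settle which regions count, recalculate her existing lanes, and then apply the same boundaries to the remaining livers.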